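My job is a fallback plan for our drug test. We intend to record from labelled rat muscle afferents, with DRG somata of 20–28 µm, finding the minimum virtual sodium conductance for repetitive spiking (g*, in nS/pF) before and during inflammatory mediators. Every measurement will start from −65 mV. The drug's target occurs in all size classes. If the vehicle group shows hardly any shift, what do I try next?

People will ask whether mediator-induced depolarisation is muddying the comparison, but resetting the voltage each time takes care of that.

I'm more interested in where our chosen population starts. If a stimulus brings everything to about the same final state, the size of the response is set by the initial distance from that state. Picking the most excitable subjects then means picking the smallest responses.

For us, those subjects are the small putative nociceptors, already on the verge of repetitive firing. In small muscle afferents I should expect g* to drop only about 10%. I could waste weeks remaking solutions, or decide that muscle afferents ignore inflammation and abandon a testable drug.

So the next move is to somata above 30 µm, where the drop is nearer 45%. Our target is there too. I'll take cells that fire transiently and can be converted, booking extra recordings because the clamp will become unstable in some before they convert. Rheobase gets found to within 50 pA, in each condition and again as conductance rises, until a two-second step at that current gives over three spikes. Any cell made repetitive by mediators alone stays in as zero. I'll subtract the during value from the before value, and size the drug groups from that difference and its spread in a vehicle pilot.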